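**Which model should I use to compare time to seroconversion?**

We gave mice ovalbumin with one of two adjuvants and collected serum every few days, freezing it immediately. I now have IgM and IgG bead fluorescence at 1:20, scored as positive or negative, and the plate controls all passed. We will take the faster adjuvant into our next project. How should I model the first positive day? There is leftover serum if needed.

**Best answer**

Frozen serum retains complement, which can depress bead signals about two- to tenfold. Strong controls survive that, but weak responses vanish, possibly exaggerating the slower adjuvant's delay. Extra dilution helps plentiful IgG and can still miss faint IgM.

Experience varies between labs, so check whether heating (56°C, 30 minutes, before dilution) distinguishes your early bleeds from negatives better than no treatment. If so, rerun everything heated at 1:20, with isotype-specific cutoffs of mean + 3 SD from about 25 heated negatives. Then fit an interval-censored survival model.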